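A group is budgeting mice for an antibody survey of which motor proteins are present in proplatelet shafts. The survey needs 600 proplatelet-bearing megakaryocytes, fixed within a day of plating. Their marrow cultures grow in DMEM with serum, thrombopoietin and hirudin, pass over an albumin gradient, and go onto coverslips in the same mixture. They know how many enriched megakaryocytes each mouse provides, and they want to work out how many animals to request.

Let M be the megakaryocytes obtained per mouse, p the fraction bearing proplatelets, and r the fraction of those surviving staining. The group needs 600 / (M × p × r) mice, so p should be improved before the order is placed.

A megakaryocyte matures through repeated endomitotic cycles, then forms proplatelets almost exclusively in G1. As a rough model, p = m × g × q, where m is the mature fraction, g is the share of those in G1, and q is their chance of extending during the assay.

Serum supports the cycling that builds m, so removing it early could be costly. After enrichment, however, m is already high, and withdrawal appears to raise g by arresting cells in G1. Reusing the growth mixture forfeits that gain. It follows that the medium should change at the gradient.

1. Grow the marrow for three to four days in DMEM containing 10% serum, 50 ng/mL thrombopoietin and 100 U/mL hirudin.
2. Run the albumin gradient and give the cells a gentle serum-free wash.
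3. Transfer them at once into warm DMEM without serum. The benefit does not require hirudin, although marrow cells in serum usually do.
4. Take hourly images for 24 hours, and calculate p as proplatelet-bearing megakaryocytes divided by all megakaryocytes.
5. Measure p in both media using at least three independent, split preparations, because laboratories have not all seen the same effect. Match thrombopoietin, whose contribution at this stage is uncertain.
6. Verify viability and absolute numbers, since losing round cells raises p without supplying any extra material. Confirm that the extensions are beaded and rich in tubulin.
7. Estimate r from a practice staining, insert the measured values, and round up.

The budget should also cover some coverslips with serum. Starved cells make smaller, more numerous tips, so any conclusion about structure needs that reference.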